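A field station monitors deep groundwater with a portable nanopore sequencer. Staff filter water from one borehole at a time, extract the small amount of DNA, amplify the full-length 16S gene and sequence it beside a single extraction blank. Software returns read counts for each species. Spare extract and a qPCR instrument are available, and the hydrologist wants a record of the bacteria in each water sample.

The rule follows from what happens before the sequencer, so long reads do not alter it.

Suppose reagents contribute an average of λ templates of some species per PCR. The chance that at least one enters is p = 1 − exp(−λ). The chance that it enters the water reaction but not the blank is p(1 − p), which reaches one quarter near λ = 0.7. Most contaminants occur around this level or lower, so blank subtraction lets many through.

For an abundant contaminant, p approaches one. Moreover, two species in the same tube have a read ratio roughly equal to their template ratio. A dependable contaminant thus supplies a scale on which single stray molecules look small, whatever the sample's load. This leads to the procedure.

1. Establish that the scale exists. Divide blank extract into about five portions before amplification, when the random sampling occurs, and look for a shared dominant species.
2. Clear away tiny clusters, starting with a 50-read minimum, and list the five largest contaminants per blank.
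3. Let C be the largest count among those species in the water sample itself. For every other taxon, compute R = its reads / C.
4. Accept R > 1, even for minor members of blanks. For R from 0.2 to 1, record "likely" only when all blanks are negative, since a stray template sometimes amplifies well. Omit R < 0.2.
5. If C is unavailable, accept taxa only when qPCR indicates substantial load. At low load, require recurrence in independent PCRs and no explanation from controls.

The algebra does not fix 0.2, and support for that value is limited. Plot blank taxa relative to each replicate's leader and cut where sporadic species begin crowding in. Confirm with a dilute, staggered mock community, and revisit with each reagent lot.

Some rare inhabitants will be sacrificed. Inhabitants identical to dominant contaminants remain undecidable, and neither bacteria from the sampling hose nor carryover between samples is excluded.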